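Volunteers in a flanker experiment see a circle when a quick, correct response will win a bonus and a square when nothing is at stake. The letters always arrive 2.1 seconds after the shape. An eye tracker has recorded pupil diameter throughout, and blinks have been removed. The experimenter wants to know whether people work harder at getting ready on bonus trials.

Fit the pupil's slope from about 700 ms before the letters to 300 ms after, or 200 ms after if they could trigger a light reflex.

Suppose last-moment effort adds a dilation rate k. After u seconds, the size gap is only ku, so mean size against a pre-cue baseline can lose it in drift. The slopes differ by the full k throughout, and pupil lag carries this ramp past onset.

For diameter p and time t, least squares gives slope = Σ(t − mean t)(p − mean p) / Σ(t − mean t)². Compare conditions within participants. The window is provisional, so check nearby ones.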